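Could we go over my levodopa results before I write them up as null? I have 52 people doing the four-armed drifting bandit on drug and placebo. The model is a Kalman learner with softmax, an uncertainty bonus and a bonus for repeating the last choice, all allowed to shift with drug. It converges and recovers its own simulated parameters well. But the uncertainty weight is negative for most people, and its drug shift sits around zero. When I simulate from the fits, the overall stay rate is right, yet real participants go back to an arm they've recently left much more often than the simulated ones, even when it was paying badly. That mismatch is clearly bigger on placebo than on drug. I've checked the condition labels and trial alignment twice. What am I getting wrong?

My best bet is that your model remembers choices for one trial, while your participants perseverate over several. In a Kalman learner, uncertainty grows with time since an arm was sampled, so a negative uncertainty weight is the model's main way to favour recently chosen arms. That weight then mixes exploration with perseveration, and your recovery check wouldn't reveal it because the simulated data came from the same model. If levodopa reduces both, the two changes could cancel. I'd hold off on the null.

Add a choice trace for each arm, moving toward one when it is chosen and toward zero otherwise, at a fitted rate. A rate of one gives your last-choice bonus, so keep that term only if it still improves fit. Let both the trace's weight and its rate (on a logit scale) shift with drug alongside the other weights, since a change in either could leak into the uncertainty shift. Weight and rate can trade off, so fall back to one rate across conditions if they recover poorly.

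For a quick check first, add indicators for the choices two to five trials back. If I'm right, their weights will be positive, fade with lag and be larger on placebo, while the uncertainty weight moves upward. Levodopa may be reducing perseveration, though the bigger placebo mismatch only suggests that until you estimate the shift directly.

The other candidate is that people forget or discount bad payoffs differently from your Kalman learner. In that case, excess returns should depend on the arm's earlier payoffs as well as recency. Free the value decay and assumed drift if they are fixed, or try separate learning rates for positive and negative prediction errors.

It's also worth cross-validating a simpler exploration bonus, the number of distinct other arms sampled since an arm was last chosen (0 to 3), which may fit at least as well as Kalman uncertainty.

Whichever model you keep should reproduce return probability by trials since leaving, split by last payoff and drug. Also simulate from the trace model and fit both models, to see whether the old one produces your negative weights and whether the new one can separate drug effects on trace and uncertainty. If it can't, report the drug comparison on return rates as exploratory and directed exploration as unresolved. If it can, and the uncertainty shift stays near zero, report that null with its interval.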